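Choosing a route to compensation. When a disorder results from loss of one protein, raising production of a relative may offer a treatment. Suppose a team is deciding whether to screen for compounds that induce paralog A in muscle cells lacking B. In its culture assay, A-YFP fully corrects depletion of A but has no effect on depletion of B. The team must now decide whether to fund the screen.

Repeat the rescue of B-depleted cells with untagged A before abandoning the screen. An inducing compound would raise native A, whereas YFP may leave A fit for its own task yet too weak for B's. Self-rescue cannot exclude this. Compare empty vector, untagged A, untagged B and the fusion against undepleted cells, checking expression by immunoblot. Rescue by untagged A supports screening for that expression level. Failure counts against the screen only if untagged A is adequately expressed and self-rescues, and B works. How often tags conceal substitution remains unknown.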